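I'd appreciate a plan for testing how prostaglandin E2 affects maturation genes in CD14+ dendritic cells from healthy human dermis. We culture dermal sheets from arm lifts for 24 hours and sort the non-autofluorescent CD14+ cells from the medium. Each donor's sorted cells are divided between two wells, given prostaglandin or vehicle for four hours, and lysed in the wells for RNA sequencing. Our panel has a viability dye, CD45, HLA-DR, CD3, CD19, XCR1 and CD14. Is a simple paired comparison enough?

Both of your wells are filled from the same tube of emigrants, so yes, your gate and a paired comparison will do.

A CD14 gate misleads when digested cells are compared with migrated ones. Digests contain CD1c− macrophages that tend to stay in the dermis, as well as the CD1c+ dendritic cells that leave it, so that design needs CD14+CD1c+ cells sorted from each side. In yours, migration has finished before you divide the cells. The wells start with the same composition, and neither goes through a further selection. Go ahead as follows.

1. Run a pilot to learn how much dermis gives enough cells for two libraries.
2. Sort live, single CD45+HLA-DR+CD3−CD19− cells that are non-autofluorescent, XCR1− and CD14+. Place the CD14 boundary with a fluorescence-minus-one control, and rerun a few sorted cells to check purity.
3. Mix the suspension well, plate equal numbers, and assign the treatments at random. Match the solvent concentration and the timing.
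4. Check viability in spare wells at four hours, since unequal death could distort the comparison.
5. Include any floating cells in the lysate by pelleting them from the medium you remove. Extract and sequence each donor's pair in the same batch.
6. Analyse raw counts in DESeq2 or edgeR with the design `~ donor + treatment`. Treat donors as the replicates, and report fold changes with adjusted P values.

Describe the result as the effect of prostaglandin E2 on CD14+ dermal emigrants. They have already matured during their day in culture, so freshly isolated cells might respond differently.

Laboratories differ on whether such emigrants are nearly all CD1c+, so stain a spare aliquot before describing yours that way. The answer affects what you call the cells, but your treatment comparison is valid either way, and you need no extra sorting gate or digested reference.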